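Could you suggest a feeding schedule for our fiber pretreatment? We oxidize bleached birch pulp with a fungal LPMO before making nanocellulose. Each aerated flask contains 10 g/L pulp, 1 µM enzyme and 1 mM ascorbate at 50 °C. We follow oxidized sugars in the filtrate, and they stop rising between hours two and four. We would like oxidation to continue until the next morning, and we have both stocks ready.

Make enzyme alone your first candidate. An LPMO can die while usable ascorbate and fiber remain, and feeding both stocks may yield less, probably because extra ascorbate generates enzyme-damaging peroxide.

Take four portions of stalled pulp. Feed one 1 µM copper-loaded LPMO, another 1 mM ascorbate, the third both, and the last nothing. Measure oxidized sugars about 20 hours later, allowing for added volume. Put ascorbate in the schedule only if it improves on enzyme alone. The evidence comes from bacterial enzymes on microcrystalline cellulose, so your fungal system needs this check.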